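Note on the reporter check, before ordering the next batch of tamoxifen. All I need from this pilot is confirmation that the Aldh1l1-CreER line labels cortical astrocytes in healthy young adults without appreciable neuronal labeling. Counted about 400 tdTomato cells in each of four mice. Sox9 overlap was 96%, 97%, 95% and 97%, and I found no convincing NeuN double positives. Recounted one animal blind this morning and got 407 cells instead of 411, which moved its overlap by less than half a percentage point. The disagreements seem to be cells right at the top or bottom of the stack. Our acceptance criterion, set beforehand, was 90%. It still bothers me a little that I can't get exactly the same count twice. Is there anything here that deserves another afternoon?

No, nothing here needs another afternoon. All four mice clear the preset 90% criterion by at least five percentage points, and I found no convincing NeuN double positives among roughly 1,600 cells. That answers the pilot's question.

The recount differs by four cells in 411, about 1%, which is good agreement for manual counting. Cells cut by the top or bottom of a stack are judgment calls, and a shift of under half a point cannot change the decision. For future counts, I'll include a cell only if its nucleus comes into sharpest focus inside the stack, but these don't need redoing.

I'll record the pilot as passed, keep the same dosing regimen and order the tamoxifen.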